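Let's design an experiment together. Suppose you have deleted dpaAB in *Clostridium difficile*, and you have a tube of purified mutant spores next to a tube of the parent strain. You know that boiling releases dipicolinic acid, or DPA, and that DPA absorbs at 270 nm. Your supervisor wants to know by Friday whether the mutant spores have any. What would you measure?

Most of you would boil both tubes, spin them and read the supernatants against buffer. That can give you the wrong answer. These mutant spores have almost no DPA, yet their supernatant can absorb strongly before you ever heat it, sometimes well above the parent's. Boiling then changes little. Nobody knows what the material is, but it isn't DPA.

So take two aliquots from each tube, about 2 × 10^7 spores in 1 ml apiece. One boils for an hour while its partner sits at 37°C. Pellet, read and subtract the partner's absorbance from the boiled one. Write down both numbers, because a high start or a small rise is your warning. And can you reuse that control for next month's spores? No, because the background changes between preparations.

Now confirm with terbium, which gets rid of the false signal. Put 10 µl of each supernatant into 115 µl of 1 mM Tris, 150 mM NaCl, with and without 800 µM terbium chloride. Wait 15 minutes, excite at 270 nm and read at 545 nm. That fluorescence comparison is what you take to your supervisor.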